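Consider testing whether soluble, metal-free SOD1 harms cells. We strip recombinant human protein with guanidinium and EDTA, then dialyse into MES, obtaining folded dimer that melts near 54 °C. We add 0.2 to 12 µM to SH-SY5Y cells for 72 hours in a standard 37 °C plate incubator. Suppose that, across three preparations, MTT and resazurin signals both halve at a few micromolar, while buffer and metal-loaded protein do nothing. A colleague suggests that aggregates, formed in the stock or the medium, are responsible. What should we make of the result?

Let's start with what aggregation would require. Our protein is a folded dimer melting about 17 degrees above the incubator temperature, so only a small fraction is unfolded at any moment. Apo SOD1 aggregates readily when it is reduced, destabilised or agitated, usually at higher concentrations. We have a few micromolar sitting still in a plate. Aggregates would have to form efficiently under unfavourable conditions, or be extremely potent in traces, in all three preparations. That is unlikely, and size exclusion of the stock and of protein incubated for 72 hours in medium would check it.

Next we should ask whether EDTA came along. Micromolar carryover could matter, but thorough dialysis makes that unlikely, and testing a protein-free ultrafiltrate of the stock would reveal free chelator.

Then we have the empty metal sites themselves. Culture medium typically holds a few micromolar zinc or less, so our active dose is about enough to bind the supply. That would explain why metal-loaded protein does nothing. It would still be harm caused by soluble apo protein, but it would need no contact with the cells.

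So we can reasonably conclude that soluble, metal-free SOD1 lowers viable cell activity in this culture, and that aggregates are an unlikely cause. Both dyes report metabolism, so we need cell counts before calling it death. For the mechanism, zinc withdrawal is our leading candidate, and we should test zinc add-back before claiming any direct toxic interaction.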